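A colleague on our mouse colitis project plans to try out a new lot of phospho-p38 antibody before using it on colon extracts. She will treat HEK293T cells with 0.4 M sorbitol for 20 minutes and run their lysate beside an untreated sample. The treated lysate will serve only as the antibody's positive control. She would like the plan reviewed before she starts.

A high sorbitol dose in a colitis project deserves a second look when the cells are meant to represent the tissue and the readout is YAP. The osmotic increase during mouse colon regeneration corresponds to roughly 0.1 M. In HeLa cells, this level reduces YAP phosphorylation within 20 minutes in an OXSR1-dependent manner, while 0.4 M elevates it in HEK293T cells. Such an experiment would call for the tissue's dose and, given the disagreement among labs, a check of phosphorylation and target genes in her own cultures.

Her lysate, however, only has to contain plenty of phosphorylated p38. Severe osmotic stress reliably provides that, and none of her conclusions rests on YAP or on resemblance to the colon. Lowering the dose could simply weaken her control.

She should lyse with phosphatase inhibitors, load equal protein, and look for a stronger phospho-p38 band in the treated lane with similar total p38 in both. The plan is approved at 0.4 M as written.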